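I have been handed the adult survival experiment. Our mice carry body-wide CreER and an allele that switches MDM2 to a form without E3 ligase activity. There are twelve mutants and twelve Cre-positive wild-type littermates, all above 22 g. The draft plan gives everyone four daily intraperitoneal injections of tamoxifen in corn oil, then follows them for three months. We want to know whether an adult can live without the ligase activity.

The oil would land beside the intestine just as p53 starts accumulating there. That combination is suspected of causing gut injury severe enough to make a survivable genotype look lethal. My littermates would give no warning, since the damage needs both mutation and procedure.

So I will get subcutaneous dosing onto our protocol and pilot it in a few animals. I need 3 mg on day 1 and 2 mg on days 2–4, which at 20 mg/mL means 150 µL, then 100 µL daily. I will rotate sites over the back, watch for leaks and weigh daily.

If they stay well, I must show that they really switched. Recombination should be comparable by either route, but I will check allele-specific PCR, p53 staining and gut histology on days 5 and 10, then repeat the PCR at three months in case unswitched cells take over. Lipase, ALT and AST will cover injury that weight misses.

The evidence for this is slim. If mutants sicken, I will compare routes at matched dose and recombination before writing "essential".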